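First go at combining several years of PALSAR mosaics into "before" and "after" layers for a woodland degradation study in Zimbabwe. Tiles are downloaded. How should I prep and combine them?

I'd average three or four years of HV per period in linear power, keeping the same number on each side. PALSAR covers 2007 to 2010 and PALSAR-2 covers 2015 onward.

- Use one processing version where possible, and check that the years align at dams or other sharp features.
- Apply the mask layer to remove no-data, water, layover and shadow.
- Convert to power with DN² × 10^(−8.3).
- Check the date layers and drop wet season strips, roughly November to April, since moisture can mimic biomass change.
- Put everything on one 25 m grid in UTM 35S or 36S, and difference every before and after year pair to look for stripes. Averaging only dilutes these, and a soil moisture correction may leave them, probably partly because JAXA has already adjusted the strips.
- If stripes show, split each difference by days between acquisitions and flag segments that are outliers among nearby paths and all pairs.
- Average the years, weighting each by its unflagged pairs at that pixel, and keep a count of valid observations.
- Aggregate to 75 or 100 m to suppress speckle, then convert to dB and subtract before from after.

A median is better if you have four or more years and an odd strip you can't screen out. Use shorter periods if clearing is rapid, because averaging blurs change within a period.

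Before mapping degradation, look at the differences over woodland you know is stable. Subtract any offset, especially if you span both sensors, and use about twice the standard deviation as a starting change threshold. Keep the annual layers, too, since real degradation usually persists while moisture effects come and go.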